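Acta2, an actin of smooth muscle, appears in fibroblasts when a mammalian heart is injured. In surgically injured zebrafish hearts, blocking regeneration with an inhibitor also brings more Acta2-positive cells, but these lack a fibroblast reporter. Counting them as fibroblasts misattributes the response.

The breathless reporter serves well for imaging fly embryo airways, which are recognisable by shape. Used for sorting, it also delivers the midline and other tissues that express it, whose transcripts then masquerade as airway genes.

Each marker, given a new job, gathers a wider population than its name implies.

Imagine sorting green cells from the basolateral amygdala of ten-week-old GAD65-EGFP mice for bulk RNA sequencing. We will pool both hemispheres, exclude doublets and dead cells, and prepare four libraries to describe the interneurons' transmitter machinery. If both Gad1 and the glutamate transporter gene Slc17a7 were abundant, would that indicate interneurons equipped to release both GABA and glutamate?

Like Acta2, this reporter has left the setting where it was validated, in this case cortex and hippocampus. Like breathless, it is the sorter's only guide to identity. Two separate green populations would yield both transcripts in one tube, and interneurons would be credited with their neighbours' transporter.

That is the likelier explanation. Staining suggests that about a third of the green cells here are principal neurons, though the estimate is provisional and the reason for their labelling unknown. Stricter exclusion of carryover will not remove them.

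Stain sections from several animals for CaMKII, and use Slc17a7 and Gad1 in situ hybridisation to see whether the transcripts occupy different green cells. Then sequence cells individually, classifying each by Slc17a7 against Gad1, Gad2 and Slc32a1. Collect about 1.5 times the number of interneurons required, and analyse the excitatory cells separately.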